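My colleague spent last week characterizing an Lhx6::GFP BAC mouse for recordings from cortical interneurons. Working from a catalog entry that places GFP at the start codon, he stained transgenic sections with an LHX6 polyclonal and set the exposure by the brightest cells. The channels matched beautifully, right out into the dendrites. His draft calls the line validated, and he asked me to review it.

The dendrites are a warning, because LHX6 is nuclear. GFP may carry a leftover LHX6 fragment that binds the antibody, guaranteeing overlap even in the wrong cells. He should compare nontransgenic sections, increase the gain to find faint nuclei, and sequence the junction upstream of GFP. If it encodes a fusion, he should stain that fusion in cultured cells. Binding would void his validation. He could then test fidelity with an in situ probe against Lhx6 RNA absent from the transgene transcript. The line may still prove useful.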